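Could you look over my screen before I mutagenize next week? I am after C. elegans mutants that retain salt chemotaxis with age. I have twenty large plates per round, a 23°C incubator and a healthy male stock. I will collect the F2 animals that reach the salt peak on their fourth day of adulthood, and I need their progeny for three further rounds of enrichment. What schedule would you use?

I would build the schedule around a short FUdR treatment. Keeping future parents off the drug seems safest, but it can cost you offspring, because briefly treated hermaphrodites can breed better when mated late.

Call egg preparation hour zero. At hour 48, put the worms on 25 µM FUdR. At hour 72, wash them onto drug-free food, and do not let this transfer slip. At hour 144, select and add unmutagenized Day 1 males to replace the depleted sperm. Repeat this every round. The benefit is not widely confirmed, so rehearse with wild type, comparing mated broods with and without treatment.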